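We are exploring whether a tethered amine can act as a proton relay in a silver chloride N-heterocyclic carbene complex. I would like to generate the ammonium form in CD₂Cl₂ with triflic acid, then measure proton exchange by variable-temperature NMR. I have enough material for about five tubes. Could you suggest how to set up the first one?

First check that the acid leaves your carbene on silver. In one aminophosphine complex, triflic acid protonates the donor phosphorus and dislodges silver, whereas cold HCl protonates the amine without breaking Ag–P. For carbenes, HCl is only a candidate. Add 1 equiv at −70 °C, remain at or below −50 °C, and record ¹H and ¹³C spectra. Look for N–H with a retained silver-bound carbene resonance. A new azolium C–H signal instead indicates metal loss. Measure exchange if the complex survives, and drop this acid if it does not.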